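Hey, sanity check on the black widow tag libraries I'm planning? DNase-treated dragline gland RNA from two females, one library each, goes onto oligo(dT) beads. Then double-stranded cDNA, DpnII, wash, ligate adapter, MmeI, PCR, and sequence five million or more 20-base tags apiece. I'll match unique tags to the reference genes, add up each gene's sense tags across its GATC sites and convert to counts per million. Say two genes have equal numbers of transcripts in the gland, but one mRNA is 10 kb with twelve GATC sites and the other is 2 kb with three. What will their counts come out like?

The key is that your cDNA stays attached to the beads by its poly(A) end. DpnII cuts at every GATC, but the wash removes all the upstream fragments, leaving only the piece between the last site and the tail. That piece takes one adapter, and MmeI releases one tag. Each transcript therefore contributes a single tag whether it began with twelve sites or three. Reverse transcription only has to get past that last site, so the 10 kb message doesn't need to be copied in full.

You may see several different tags for one gene, which could make summing look as though it favours the gene with more sites. But if DpnII misses the last site, that molecule gives an upstream tag in place of its usual one. Alternative 3′ ends likewise divide the molecules among tags, and adding them up recovers the total. Inflation would require substantial carryover of released fragments through the washes, which should be minor. Moderate RNA degradation also has little to do with total length here, because only the stretch from the last GATC to the tail must survive, and your two genes have similar site densities.

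The two genes should come out at roughly equal counts per million, each dominated by its 3′-most tag, with some difference from sampling and sequence-dependent ligation or PCR efficiency. Sum them as planned, without dividing by length or number of sites.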